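Light scattering is used to size particles, such as gene delivery vectors. After purification these can cluster, probably because the serum proteins separating them are gone, and the reported size rises severalfold. No particle has grown. An apparent trend in size can thus be a trend in what is measured together.

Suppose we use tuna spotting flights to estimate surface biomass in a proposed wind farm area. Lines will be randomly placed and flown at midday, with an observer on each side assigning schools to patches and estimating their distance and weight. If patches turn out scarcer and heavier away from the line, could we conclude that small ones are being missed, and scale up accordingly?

A patch, like a scattering object, holds no fixed number of units, and pooling units raises size while lowering number. Schools correspond to particles here, although any merging happens in the observer's judgement: patches may be divided near the aircraft and pooled at long range. The pattern therefore can't establish losses, and scaling up could overstate the site's tuna. Before fitting a detection function:

1. Plot sightings, schools per sighting, total schools and total biomass in equal-width distance bands.
2. Bootstrap transects, in case noise or a few huge patches mask a decline.
3. If both totals decline, narrow the strip or fit detection to individual schools.
4. If both are flat, regrouping is the likely explanation. Use a strip transect over that range, and report biomass per area searched as a relative index.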